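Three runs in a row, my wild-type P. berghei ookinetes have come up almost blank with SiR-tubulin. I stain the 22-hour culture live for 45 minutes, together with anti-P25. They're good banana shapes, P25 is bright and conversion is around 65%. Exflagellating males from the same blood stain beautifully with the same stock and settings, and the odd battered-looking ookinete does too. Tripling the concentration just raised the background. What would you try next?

I'd briefly permeabilize them. Mature ookinetes can exclude tubulin probes that enter earlier stages, which fits your stained males and damaged ookinetes.

Treat with 250 µg/mL lysophosphatidylcholine for two minutes in enriched PBS (PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA). Wash, then stain for 45 minutes at room temperature with anti-P25 and your original probe concentration. This recipe is for Tubulin Tracker Deep Red and may not hold in every lab, so check for peripheral SiR-tubulin staining against an untreated aliquot. Expect only some cells to label, and don't assume that dark ones lack microtubules. If few label, adjust the dose and time, or try about 0.01% saponin with the probe.

Treated cells may not survive or glide. If you need them intact, test for efflux, a familiar problem with SiR probes. Split a culture into vehicle, 10 µM and 25 µM verapamil. Stain for one and three hours at 19 to 21 °C, keeping the inhibitor present during imaging and adding a dead-cell dye. Signal in intact cells with verapamil supports efflux, while improvement with time alone suggests slow entry. Verapamil doesn't block every pump, and it could affect gliding, so check motility.

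If entry is the limit, try 50 to 100 nM probe from about four hours of culture, while zygotes still admit dye. SiR-tubulin is taxane-based, so compare shape and conversion with an untreated well.

Failing that, fix and use an anti-tubulin antibody, with expansion microscopy if you need individual microtubules. For live work, a tagged tubulin or microtubule-associated protein line is the dependable fallback.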